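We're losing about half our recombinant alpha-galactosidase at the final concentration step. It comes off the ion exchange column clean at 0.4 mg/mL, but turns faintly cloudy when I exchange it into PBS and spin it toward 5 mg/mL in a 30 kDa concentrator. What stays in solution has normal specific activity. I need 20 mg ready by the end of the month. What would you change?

I'd replace the PBS first. Alpha-galactosidase A is less stable at pH 7.4, and the high concentration at the membrane encourages precipitation.

- Try 20 mM sodium phosphate, 150 mM NaCl, pH 6.0 to 6.5. Avoid going near its pI of about 5.
- Exchange while dilute, by dialysis or desalting, then concentrate.
- Spin at about 2,000 g in five minute bursts, mixing gently between them, using regenerated cellulose.
- Stop at 1 to 2 mg/mL if your application allows.

Before risking the batch, concentrate 0.5 mg portions in PBS, the new buffer, and the new buffer with 5% sucrose. Measure protein in the clarified retentate, pellet and flow-through. A pellet confirms precipitation, protein in the flow-through means a leak, and an unexplained shortfall suggests adsorption. Check the winner for activity and by size exclusion after a night at 4 °C.

If all three cloud, bind the enzyme to a small ion exchange column, step-elute it in a few milliliters and dialyze into the new buffer. Add any polysorbate afterward, since concentrators retain its micelles.

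At 80% recovery you need 25 mg going in, but I'd purify 40 mg now so that even your present yield meets the deadline.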